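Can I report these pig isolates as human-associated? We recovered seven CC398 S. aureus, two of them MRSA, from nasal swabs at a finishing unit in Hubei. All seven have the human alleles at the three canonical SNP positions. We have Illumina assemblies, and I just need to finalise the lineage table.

Such results arise whenever an isolate falls outside the classic European and North American livestock clade. That includes China's separate animal-adapted lineage, which contains pig MRSA, so hold off on the label.

Put your seven in a recombination-masked core-genome tree with international references, Chinese human isolates and, crucially, Chinese animal isolates, including methicillin-susceptible ones. Report "regional livestock" if they cluster with good support among those animals and lack a complete immune evasion cluster (scn, chp, sak). Finding tet(L) rather than tet(M) backs that call, but cannot establish it alone.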